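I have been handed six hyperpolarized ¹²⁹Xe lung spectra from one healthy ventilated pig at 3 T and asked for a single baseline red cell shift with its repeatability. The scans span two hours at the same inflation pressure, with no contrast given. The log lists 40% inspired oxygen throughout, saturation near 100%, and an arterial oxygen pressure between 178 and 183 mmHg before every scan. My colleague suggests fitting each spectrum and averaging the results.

The main job is to fit all six spectra identically and then average the shifts. I will work in the time domain, with Lorentzian gas and red cell lines and a Voigt membrane line, starting from this pig's averaged spectrum.

Is there any reason these would not count as replicates? There would be if oxygen pressure had changed between scans. The pig red cell peak appears to keep moving down as that pressure climbs, even at full saturation, so pooling scans on 40% and 100% oxygen would pass off a real change of about 2 ppm as noise. Here the pressure stayed within 5 mmHg. At a rough 0.01 ppm per mmHg, that amounts to 0.05 ppm, which is too little to warrant a correction.

My colleague's plan is right. I will report the mean and standard deviation of the gas-referenced shift, do the same for the red cell to membrane separation, and state the oxygen conditions beside them. The standard deviation will serve as this animal's within-session repeatability.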